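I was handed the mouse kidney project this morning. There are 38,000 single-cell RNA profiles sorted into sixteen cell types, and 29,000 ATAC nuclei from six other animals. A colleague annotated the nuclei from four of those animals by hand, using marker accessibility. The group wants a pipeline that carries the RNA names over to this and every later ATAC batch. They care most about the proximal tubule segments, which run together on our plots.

The natural move is to add an RNA-label classifier to the integration loss, but that usually buys nothing, and with GLUE it tends to lower accuracy even on shared types. Perhaps it bends the space around distinctions that chromatin doesn't follow, though that explanation is untested. Crisper RNA tubule clusters would prove nothing about my nuclei.

So I'll run GLUE without labels, giving it counts, peaks and prior peak–gene links. Afterward, each nucleus gets the majority label of its 30 nearest RNA cells.

Some methods, such as scDML, do benefit from supervision, and our hand annotations let me check mine. I'll train with original loss + λ × RNA cross-entropy, including λ = 0, with identical seeds and the same neighbor vote. Two annotated mice will choose λ, and the other two will judge it by mean per-type ATAC recall over shared types. I expect zero to win. The classifier stays only if its gain exceeds the spread between runs.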